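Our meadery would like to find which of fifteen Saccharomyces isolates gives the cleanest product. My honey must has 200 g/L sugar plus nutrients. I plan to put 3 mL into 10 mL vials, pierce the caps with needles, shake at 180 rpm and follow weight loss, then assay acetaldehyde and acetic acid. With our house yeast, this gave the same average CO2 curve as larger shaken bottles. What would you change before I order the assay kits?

Leave the vials stationary, with 5 mL in each. In grape must, this gives tighter replicates than shaking either volume. A shaken 5 mL generally yields less acetic acid, whereas a shaken 3 mL accumulates both of your off-flavors far beyond wine levels, even when average gas release matches bigger shaken vessels. You could reject good isolates that way.

Evidence across labs is inconsistent, and honey may behave differently. Test all three setups with four isolates and six replicates, comparing concentrations and within-isolate CVs (100 × SD / mean) before committing.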